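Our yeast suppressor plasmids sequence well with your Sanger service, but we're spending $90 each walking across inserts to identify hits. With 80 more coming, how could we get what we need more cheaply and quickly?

You can stop walking, because two end reads per plasmid are enough to identify a genomic library insert. Use vector primers about 50 to 100 bases outside the cloning site, BLAST the reads at SGD, and take the interval between them from the reference genome. At a typical $4 to $8 per read, that's roughly $650 to $1,300 for all 80, usually within a couple of days.

Submit them in plates as E. coli minipreps, since DNA straight from yeast reads poorly, and ask about plate pricing. Check that each pair maps to one chromosome, facing inward, at a plausible distance. Then group overlapping clones, whose shared region narrows down the responsible gene. If the same reads show a candidate running into the vector before its stop codon, test the full-length, untagged gene when you follow it up, since an altered protein end can itself cause suppression.

To save more, first screen by PCR for the gene you're suppressing and any frequent previous hits. You can also read one end of everything and get the second only where needed, though that adds a round.

Whole-plasmid nanopore sequencing, typically about $15 to $30 each, is better for clones whose ends map inconsistently and for the representatives you pursue, as it reveals rearrangements and mutations that end reads miss. If the library came from a mutant strain, or you can get a bulk price near that of two Sanger reads, I'd use it for all 80.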